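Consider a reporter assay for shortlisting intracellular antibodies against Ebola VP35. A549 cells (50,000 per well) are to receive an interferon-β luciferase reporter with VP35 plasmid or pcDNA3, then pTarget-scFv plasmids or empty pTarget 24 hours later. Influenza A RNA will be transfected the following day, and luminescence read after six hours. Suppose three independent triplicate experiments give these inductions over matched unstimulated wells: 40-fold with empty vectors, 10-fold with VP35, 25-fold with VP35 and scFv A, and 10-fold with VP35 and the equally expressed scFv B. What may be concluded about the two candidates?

VP35 reduces induction from 40-fold to 10-fold, which leaves a clear window in which to detect rescue. With scFv A, induction rises to 25-fold. That is 2.5 times the suppressed response and recovers 15 of the 30 units lost, or half. With scFv B, none is recovered.

Might the second transfection, or merely making an scFv, lift the response? Introducing DNA can stress cells and affect interferon signalling, but the comparison wells receive empty pTarget on the same schedule, so they share that treatment. Each value is also divided by its matched unstimulated control, which accounts for general shifts in reporter output. Most tellingly, scFv B is expressed at the same level as A, from the same vector, and leaves induction at 10-fold. If the procedure or the burden of an antibody fragment were enough to produce the rise, B should have produced it too. A general scFv effect therefore does not explain the difference across these three independent experiments.

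Candidate B may still bind VP35, since an antibody can bind without obstructing function, but poor expression cannot account for its inactivity here.

Candidate A should go on the shortlist, because it partially reverses VP35's suppression of the interferon-β reporter, restoring about half of the lost induction. Candidate B shows no functional activity under these conditions.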